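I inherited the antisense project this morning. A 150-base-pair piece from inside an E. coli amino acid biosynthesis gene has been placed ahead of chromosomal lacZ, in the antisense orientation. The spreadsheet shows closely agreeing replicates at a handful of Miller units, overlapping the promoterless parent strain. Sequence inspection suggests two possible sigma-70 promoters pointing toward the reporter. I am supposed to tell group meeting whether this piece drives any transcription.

I am tempted to say no, but what would this piece read if it were silent? Nobody has measured that. It might block some upstream read-through or destabilize the message, putting its background a few units below the parent's. A weak promoter could fill that gap exactly. Tight replicates would then just make the wrong comparison precise.

So I need a silent version of this very piece. I'll check both strands, try mapping starts by primer extension, and change adenine −11 to thymine in each candidate, leaving length, junctions and regulator sites alone. I want both single mutants and the double. Only the double counts as background, since either promoter might strengthen once its neighbor stops firing.

I'll grow them beside the intact fusion and parent in one medium, then take intact minus double. If that difference is reproducibly positive, I'll call the piece active and look for an in vitro transcript that the mutations abolish. If it isn't, I may still have missed the real promoter.

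For now, my slide will say that weak activity is unresolved.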